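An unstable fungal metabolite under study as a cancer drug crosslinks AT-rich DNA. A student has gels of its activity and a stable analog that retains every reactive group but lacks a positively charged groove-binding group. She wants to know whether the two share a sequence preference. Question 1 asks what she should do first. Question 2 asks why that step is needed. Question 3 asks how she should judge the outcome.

1. She should test both compounds on matched single-site duplexes, including single and double GC variants that the metabolite rejects.
2. The missing group may both favor AT sites and exclude GC sites. Removing it can reverse the preference, so the native site alone could make an active analog look inert. Evidence is limited, so she must check.
3. She should rank duplexes within each compound by crosslinked signal over crosslinked plus uncrosslinked signal, below saturation and at matched pH. Both the rankings and the mapped reacting bases must agree.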